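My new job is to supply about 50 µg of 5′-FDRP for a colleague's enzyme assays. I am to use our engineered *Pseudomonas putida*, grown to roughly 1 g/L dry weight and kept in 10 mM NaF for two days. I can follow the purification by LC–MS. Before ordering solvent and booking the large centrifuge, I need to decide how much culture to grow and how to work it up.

I should purify from the spent medium and size the batch on that basis. Most of the 5′-FDRP accumulates there. My instinct with a phosphate would be to extract the cell paste, but that would give me almost nothing.

This fluoride exposure damages membranes, however well the culture seems to grow. Chances are that some product drains from injured or dead cells, with export by intact cells perhaps adding to it.

At around 0.1 µg per mg of dry cells, I can expect something like 100 µg per liter of supernatant. If I budget for losing half in purification, one liter only just meets the request. The product will also be submicromolar in a salty liquid, so I need concentration and desalting steps.

First I will sample a small flask before fluoride and at 2, 24 and 48 hours, measuring medium, wash and pellet with recovery spikes. That will set the harvest time and check my estimate. Unless it shows a much lower titer, I will grow two liters and work up the clarified broth.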